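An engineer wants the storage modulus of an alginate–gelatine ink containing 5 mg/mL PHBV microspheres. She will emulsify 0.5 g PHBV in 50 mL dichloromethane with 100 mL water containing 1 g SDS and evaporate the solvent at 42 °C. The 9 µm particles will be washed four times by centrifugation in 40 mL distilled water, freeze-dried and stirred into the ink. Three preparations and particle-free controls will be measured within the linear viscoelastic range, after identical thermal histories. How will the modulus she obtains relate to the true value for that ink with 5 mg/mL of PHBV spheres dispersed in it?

Your rheometer will respond mainly to the gelatine network and the alginate around it, so the question is whether the spheres bring anything that alters that matrix. SDS is the obvious candidate, because it binds gelatine and can change its gelation, and your particle-free controls won't contain any.

You start with twice as much SDS as polymer, but it is very soluble. If each pellet retains roughly 1 mL, four 40 mL washes dilute the free detergent more than a millionfold. Adsorbed SDS is the larger remainder. Spheres of 9 µm have about 0.5 square metres of surface per gram, so even a full monolayer would amount to roughly 0.5 mg per gram. That puts about 3 µg/mL, or 10 µM, into the ink, against what is presumably tens of milligrams of gelatine per millilitre. Appreciable effects would need something approaching millimolar SDS, meaning that several percent of your powder would have to be detergent. That is unlikely after this washing, even allowing for some entrapment.

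The other concern is dispersion, since freeze-dried hydrophobic particles can clump and carry in air. The spheres occupy only about 0.4% of the volume, however, which is far too little to form a load-bearing network. Only visible bubbles or lumps approaching the size of the gap should matter. A quick look under a microscope will reveal those, and a gap of 0.5 to 1 mm is ample for individual spheres.

The modulus you obtain should therefore match the true value for the filled ink within ordinary measurement error, with no meaningful bias from SDS. Rigid spheres at this loading raise the modulus by roughly 2.5 times their volume fraction, or about 1%, which is below the usual variation between preparations. Expect the filled ink to be practically indistinguishable from your controls, and treat that as the correct result.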